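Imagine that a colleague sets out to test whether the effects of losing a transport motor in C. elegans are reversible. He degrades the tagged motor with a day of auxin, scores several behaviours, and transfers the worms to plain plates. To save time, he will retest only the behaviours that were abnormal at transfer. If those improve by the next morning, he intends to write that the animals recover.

His design could miss a defect entirely. Destroyed protein takes time to replace, and with slowly returning kinesin-1, swimming can look intact at removal and then fail while crawling recovers. Other motors may or may not behave this way, so he needs to check. He should shorten the pulse, then blot the motor and score every behaviour, including the normal ones, at removal and 24 and 48 hours later. Age-matched untreated worms of that strain and pulsed TIR1-only worms belong alongside. If the protein returns and nothing worsens, he can read the washout as recovery.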